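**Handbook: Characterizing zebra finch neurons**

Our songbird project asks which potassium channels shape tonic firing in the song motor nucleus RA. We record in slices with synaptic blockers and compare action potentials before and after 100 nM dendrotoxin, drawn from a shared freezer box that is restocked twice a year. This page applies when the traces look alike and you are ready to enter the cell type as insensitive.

1. Look up when the toxin was dissolved. Frozen aliquots may fade within weeks, making sensitive cells look insensitive.
2. Beyond about four weeks, repeat with new stock or confirm that yours, on the same rig, lowers threshold in large rodent deep cerebellar nuclear neurons. The cutoff has thin support, so a direct test takes precedence.
3. Compare spikes after returning interspike voltage to baseline with steady current. Depolarization can mask a threshold decrease of merely 1.5 to 4 mV.
4. Enter "inconclusive" while activity remains unproven, since failed block gives identical traces.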